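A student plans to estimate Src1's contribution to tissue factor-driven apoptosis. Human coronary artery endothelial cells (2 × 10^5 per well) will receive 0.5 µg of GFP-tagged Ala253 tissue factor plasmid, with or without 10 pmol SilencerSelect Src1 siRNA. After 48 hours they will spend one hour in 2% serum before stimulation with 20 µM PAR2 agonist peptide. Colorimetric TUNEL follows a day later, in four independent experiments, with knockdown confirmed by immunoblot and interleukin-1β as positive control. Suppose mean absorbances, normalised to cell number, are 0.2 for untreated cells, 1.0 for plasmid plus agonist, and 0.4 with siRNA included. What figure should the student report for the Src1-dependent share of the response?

If the figure proved wrong despite a good immunoblot and interleukin-1β response, I would look first at the co-transfection. Neither control shows whether adding siRNA reduced tissue factor expression or affected survival independently of Src1. However, 10 pmol is only about 0.13 µg beside 0.5 µg of plasmid. Explaining the whole rescue through poorer delivery would require roughly a fourfold loss of expression, assuming a proportional response. A modest loss is possible, but one that large is unlikely, and the GFP tag makes it easy to check. A non-targeting siRNA would also control for the added RNA.

The other unseen contribution is transfection injury, which untreated cells lack. If that raised the proper baseline from 0.2 to 0.3, the share would be 86%. It cannot plausibly exceed about 0.4 if the siRNA wells suffer the same injury, so this would leave most of the response Src1-dependent.

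The student should report about 75%, calculated as (1.0 − 0.4)/(1.0 − 0.2). Using 60% would wrongly count background as part of the response. Suitable wording is that Src1 siRNA reduced the TUNEL increase caused by Ala253 tissue factor plus PAR2 agonist by about 75%. The remaining quarter need not be Src1-independent, since knockdown is rarely complete.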